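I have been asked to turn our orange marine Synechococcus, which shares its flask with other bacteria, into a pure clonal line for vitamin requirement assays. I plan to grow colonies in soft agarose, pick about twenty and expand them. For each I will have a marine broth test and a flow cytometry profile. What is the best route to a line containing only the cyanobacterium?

I should grow the colonies on a 0.2 µm polyethersulfone filter over 0.3% Pro99 agarose seeded with live helper bacteria, such as Henriciella. Colonies picked from ordinary pour plates often bring heterotrophs along. I'll apply 10 µL spots at 125 cyanobacteria/mL, dry them completely, seal the plates and wait four to six weeks. Some strains give clean, probably clonal colonies this way, though ours may not. I'll pick plenty from the most dilute spots, screen with both broth and flow cytometry, and replate any dirty ones.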